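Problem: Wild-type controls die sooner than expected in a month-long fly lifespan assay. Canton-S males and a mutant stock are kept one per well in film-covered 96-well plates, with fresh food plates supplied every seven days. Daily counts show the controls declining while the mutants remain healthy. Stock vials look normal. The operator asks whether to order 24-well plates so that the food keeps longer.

Likely cause: The wells may be too wet. Condensation builds up under film and appears to kill some strains more readily than others, which can make a mutant look long-lived.

Remedy: Restart with plate changes on Monday, Wednesday and Friday for both stocks. Skip the order, because bigger wells do not rescue survival and may reduce it late in life. Dispense about 170 µL per well, and seal only when the food is cool and its surface dry. Aspirate flies into matching positions through cross-cuts in the film. Use a circulating fan and even lighting to limit temperature differences.

Confirmation: Look for droplets and for wet or stuck bodies. Calculate each day's deaths as a fraction of that morning's living flies, and plot this against plate age. Suspect housing if the fraction repeatedly climbs until replacement, or if the mutant's advantage narrows on the new schedule.

If losses persist: Compare with flies aged in vials. The link to water is unproven, and frequent changes may not recover full lifespan.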